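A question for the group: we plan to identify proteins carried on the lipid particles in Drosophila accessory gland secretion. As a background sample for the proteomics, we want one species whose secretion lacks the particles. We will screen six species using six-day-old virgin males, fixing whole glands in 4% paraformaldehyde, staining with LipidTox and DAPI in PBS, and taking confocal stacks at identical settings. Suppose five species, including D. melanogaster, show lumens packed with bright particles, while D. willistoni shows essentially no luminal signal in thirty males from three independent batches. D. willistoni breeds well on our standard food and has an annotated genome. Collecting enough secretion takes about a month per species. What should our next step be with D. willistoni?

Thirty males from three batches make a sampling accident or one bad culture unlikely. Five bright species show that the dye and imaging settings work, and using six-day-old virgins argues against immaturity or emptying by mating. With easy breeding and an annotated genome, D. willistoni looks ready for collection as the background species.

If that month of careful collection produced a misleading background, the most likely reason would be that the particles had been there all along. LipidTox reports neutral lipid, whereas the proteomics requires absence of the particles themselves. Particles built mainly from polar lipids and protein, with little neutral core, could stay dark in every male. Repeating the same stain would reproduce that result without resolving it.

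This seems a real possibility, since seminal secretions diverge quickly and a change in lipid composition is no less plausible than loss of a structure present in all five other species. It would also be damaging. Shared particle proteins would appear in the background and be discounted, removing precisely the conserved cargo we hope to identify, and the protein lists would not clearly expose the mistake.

Before blaming composition, though, do we know that the dye ever reached the secretion? In a whole gland it must cross a fixed muscle sheath and epithelium. The five bright species show that it crosses their walls, but they are no control for the wall of D. willistoni. A barrier peculiar to that species would darken all thirty males just as consistently as a true absence.

That makes poor access a real risk, although these images cannot tell us whether it has happened. Opening the gland would settle it in about a day. If signal appears once dye touches the contents, the particles were there and the species is unsuitable.

Our next step should be to puncture glands from a few six-day-old virgin D. willistoni males, restain with LipidTox and image the exposed secretion before any bulk collection. We should open D. melanogaster glands alongside to show that particles survive the handling, and use differential interference contrast to see whether contents remain and include unstained globules. We would adopt the species only if the exposed secretion shows neither staining nor comparable structures. I am confident in this test, and until it is done I regard the species as unresolved.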